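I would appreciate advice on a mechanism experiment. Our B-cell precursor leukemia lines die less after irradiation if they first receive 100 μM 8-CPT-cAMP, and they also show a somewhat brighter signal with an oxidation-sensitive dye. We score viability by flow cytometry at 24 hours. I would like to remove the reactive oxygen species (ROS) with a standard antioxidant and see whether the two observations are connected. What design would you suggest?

A viability stain counts every dead cell alike, whether radiation killed it or your reagents did. That matters because the standard antioxidant, N-acetylcysteine, turns lethal to these cells in the presence of 8-CPT-cAMP. Testing it alone misses this, and a dimmer ROS signal does not show that scavenging caused the deaths.

Use ascorbate at 100 μM, starting an hour before the agonist, and irradiate 45 minutes after the agonist goes in. Cross all three factors to make eight groups. Measure ROS two hours after exposure and viability at your usual time.

Then ask three questions in order. First, do unirradiated cells tolerate ascorbate and agonist together about as well as each separately? If not, replace the antioxidant, since no background adjustment makes those data interpretable. Second, did ascorbate suppress the ROS rise? If not, you have not tested your idea. Third, does the agonist still reduce radiation-specific death, defined as 1 − (viability with radiation / viability of the same treatment without it)? Intact protection argues against a ROS requirement. Diminished protection supports one, which you should verify with another compatible scavenger.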